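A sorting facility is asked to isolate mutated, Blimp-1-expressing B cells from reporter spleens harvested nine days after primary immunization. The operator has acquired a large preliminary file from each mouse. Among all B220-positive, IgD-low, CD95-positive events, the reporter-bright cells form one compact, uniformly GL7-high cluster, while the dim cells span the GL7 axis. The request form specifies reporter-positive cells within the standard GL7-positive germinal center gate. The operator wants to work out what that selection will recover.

Every bright cell is GL7-high, even before any GL7 gate is applied. In general, the wanted cells comprise three groups: GL7-positive dim, GL7-positive bright, and GL7-low bright. The third apparently arises when cells lose GL7 as Blimp-1 increases. The standard gate captures the first two, so its loss equals the size of the third. Here that group is empty, and the loss is therefore zero. Lowering the boundary would add only GL7-poor dim cells, which are expected to be mostly germline. The operator should run the sort as requested.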